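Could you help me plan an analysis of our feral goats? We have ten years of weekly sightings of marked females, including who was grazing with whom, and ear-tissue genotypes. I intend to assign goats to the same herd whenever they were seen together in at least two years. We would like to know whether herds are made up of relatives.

A quick answer could understate kinship by counting gradually united herds as one. Your links accumulate permanently, often too densely for a check on single connections to help.

First, calculate annual pair scores as twice the days together over the sum of both goats' sighting days. Next, partition each well-sampled year's network, following up modularity above approximately 0.3. Preserve originally separate herds that become steady companions, noting when they joined. Where mixing only fluctuates, label subgroups within one herd. Finally, analyse both arrangements, since this advice rests on scant evidence from whales.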